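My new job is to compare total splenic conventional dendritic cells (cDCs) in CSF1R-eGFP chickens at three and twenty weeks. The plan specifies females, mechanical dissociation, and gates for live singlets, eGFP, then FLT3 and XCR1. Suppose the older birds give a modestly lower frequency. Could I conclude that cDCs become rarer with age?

I'd be assuming that a transgene covers the same population completely at two ages. Cells that such tools miss needn't remain a constant share. In mice, rare T cells that escape a gene deletion can multiply with age and conceal the loss of mutant cells. I have no reason to assume outgrowth here, but a larger unlabelled share would look just like a decline in cDCs.

So I couldn't conclude it. At three weeks, around 20% of splenic cDCs have little or no eGFP, unexplained by their surface CSF1R, which matches the rest. Older birds have them too, possibly in a different proportion, so a fixed correction won't do. I'll count FLT3-high XCR1-positive cells directly from all live singlets, then record the green fraction separately for every bird.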